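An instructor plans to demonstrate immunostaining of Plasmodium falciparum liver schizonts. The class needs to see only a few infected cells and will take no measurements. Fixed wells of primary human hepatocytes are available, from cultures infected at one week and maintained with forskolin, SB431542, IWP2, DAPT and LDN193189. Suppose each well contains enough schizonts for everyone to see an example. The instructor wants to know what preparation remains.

**1. When would this medium be a poor choice?**

It is poor when falciparum schizont number or size matters in week-old primary human hepatocytes, although three of its ingredients help separately. Such assays call for B27 medium with one additive: IWP2 for size and maturation, or either SB431542 or DAPT for numbers.

**2. Does that concern apply to this class?**

No. Neither yield nor size is an outcome, and the wells already hold enough parasites.

**3. Should the cultures be remade?**

No. The instructor should stain the existing wells.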